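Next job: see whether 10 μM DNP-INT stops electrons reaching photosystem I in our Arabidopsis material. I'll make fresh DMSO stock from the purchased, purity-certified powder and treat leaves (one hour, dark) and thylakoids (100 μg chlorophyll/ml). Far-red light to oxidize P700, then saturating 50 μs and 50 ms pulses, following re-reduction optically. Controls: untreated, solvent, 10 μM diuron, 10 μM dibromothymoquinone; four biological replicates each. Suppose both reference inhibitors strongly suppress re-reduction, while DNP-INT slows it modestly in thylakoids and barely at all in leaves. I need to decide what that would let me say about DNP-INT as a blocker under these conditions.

Far-red light preferentially drives photosystem I and leaves P700 oxidized. The 50 μs pulse turns photosystem II over about once, while the 50 ms pulse drives many turnovers. Those electrons reach P700+ through plastoquinone, cytochrome b6f and plastocyanin. DNP-INT is meant to block plastoquinol oxidation at b6f, so a complete block should resemble dibromothymoquinone, which acts at the same site.

Strong suppression by diuron would show that the signal depends on electrons from photosystem II, and suppression by dibromothymoquinone would show that I can detect a b6f block in both preparations. The solvent control covers DMSO, and fresh stock from certified powder makes bad reagent unlikely.

Poor penetration could explain why leaves respond less. It cannot explain the thylakoids, where there is no cuticle or cell wall to cross and 10 μM is, roughly, a fifty- to hundredfold excess over b6f. Substantial re-reduction there means electrons are still getting through.

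I could therefore say that 10 μM DNP-INT does not stop electrons reaching photosystem I under these conditions: it inhibits partially in thylakoids at 100 μg chlorophyll/ml and has almost no effect in leaves after one hour in darkness. I'll report rates and amplitudes for both pulses against the solvent control, with the spread across the four replicates. I won't use this treatment in experiments that require a complete block.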